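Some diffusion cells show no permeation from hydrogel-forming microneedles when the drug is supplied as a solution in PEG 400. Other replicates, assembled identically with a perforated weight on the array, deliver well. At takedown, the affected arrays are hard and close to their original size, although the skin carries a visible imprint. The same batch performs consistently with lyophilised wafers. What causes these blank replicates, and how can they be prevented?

Most likely the needles lifted out before swelling, because a loose weight holds them unreliably under liquid. Neat PEG 400 barely swells these hydrogels, so without fluid from the skin they stay hard and deliver nothing. Wafers are more forgiving, especially if wetted, and can keep their weight.

Blot the skin and insert on a firm support at about 30 N for 30 seconds. Surround the array with a spacer about 0.5 mm thick for swelling room, lay a rigid open steel grid over both, and clamp the stack between the chambers before dosing. Pilot the spacer against your backing thickness, checking that the needles finish swollen and embedded. Needle-free controls will show any delivery through the surrounding skin.

Also check for bubbles beneath the skin, which cut off the water supply, and keep the receiver at skin level. An imprint can be indentation alone, so stain skin from a failed cell with methylene blue. Few stained pores suggest poor insertion, while a full pattern points to later lifting or poor hydration.

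If secured arrays still fail, suspect PEG creeping underneath and dehydrating the insertion sites. Compare immediate dosing with 30 to 60 minutes of prior swelling, weighing the blotted arrays afterwards. Rescue by delayed dosing implicates PEG interfering with early swelling. A gasket or sealed well can confine it, though this masks some backing.

If blanks persist, wet the backing with 20 µL of water after insertion, or add 10 to 20% water to the vehicle, first confirming that the drug stays dissolved.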